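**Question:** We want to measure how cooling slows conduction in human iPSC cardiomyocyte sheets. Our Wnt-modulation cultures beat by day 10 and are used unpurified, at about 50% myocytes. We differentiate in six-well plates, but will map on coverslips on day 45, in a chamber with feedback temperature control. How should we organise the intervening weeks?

**Best answer:** Temperature drift is the usual concern, but your feedback control covers that. What you've left open is how long the cells wait before their move. Living things bring their past into an assay, however well controlled it is. Predatory bugs recently given rich food eat few poor prey even when offered nothing else, probably because they still have reserves.

For your cells, the relevant past is time in the original wells. After about day 20, for unknown reasons, they can lose much of their ability to rebuild a uniformly conducting sheet. Move them late and you could blame cooling for wave breaks that come from the preparation.

So choose the dissociation age separately from the recording age. Replate on days 12-18, ideally day 15, and leave the cells on those coverslips until day 45, well beyond the 10 days needed for recovery. Before cooling, confirm unbroken wavefronts and 1:1 capture at 60 and 100 bpm.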